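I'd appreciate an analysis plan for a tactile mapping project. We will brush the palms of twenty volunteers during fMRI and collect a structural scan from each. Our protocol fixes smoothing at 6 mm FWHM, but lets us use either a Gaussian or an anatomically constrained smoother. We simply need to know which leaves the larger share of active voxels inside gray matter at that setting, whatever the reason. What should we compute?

A direct paired comparison at 6 mm answers this. Equal FWHM becomes misleading when you want to attribute an advantage to anatomy, because a constrained smoother also averages fewer voxels. Likewise, calling a smoother an improvement in accuracy requires unsmoothed maps and an independent reference. Your width is fixed, your outcome uses no reference map, and the cause of the difference doesn't affect your choice. Narrowing the Gaussian would only test a setting you cannot use.

1. Segment each structural scan, reconstruct the white and pial surfaces, and register them to the functional data. Inspect the alignment, since your outcome depends on it.
2. Make one gray matter mask per volunteer on the functional grid. Decide in advance how to classify partly filled voxels, and use that mask for both methods.
3. Preprocess the runs once, then smooth one copy with each method at 6 mm FWHM.
4. Fit the same brushing-versus-rest model to both copies, with the same brain mask and threshold rule. If you need corrected maps, use permutation tests for both, as random-field assumptions are unlikely to hold after constrained smoothing.
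5. For each map, divide the number of active voxels in gray matter by the total number of active voxels. Record the totals too, because a share based on very few voxels is unstable.
6. Subtract the Gaussian share from the constrained share for each volunteer. Report the mean difference with a confidence interval, and test it by randomly flipping the signs of those differences.

In sensory mapping, constrained smoothing keeps a larger share of active voxels in gray matter, so expect a positive difference. Describe it as a larger gray matter share at your protocol's width. Run the comparison as you intended and adopt the smoother with the higher share.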